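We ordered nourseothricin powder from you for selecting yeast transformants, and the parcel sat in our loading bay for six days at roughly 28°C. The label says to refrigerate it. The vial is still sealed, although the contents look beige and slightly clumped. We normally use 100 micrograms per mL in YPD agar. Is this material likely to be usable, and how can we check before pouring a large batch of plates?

Yes, it is very likely usable. Dry nourseothricin is quite stable, and six days sealed at 28°C should cost little activity, as refrigeration is mainly for long term storage. Beige is a normal colour, and slight clumping is common because the powder is hygroscopic. A wet or sticky mass would be more concerning.

Refrigerate it now, and let the vial reach room temperature before opening to avoid condensation. Dissolve at 100 mg/mL in water, filter sterilise and freeze aliquots at −20°C. It should dissolve readily.

To check it, pour a few YPD plates at 0, 25, 50 and 100 µg/mL, adding the drug once the agar has cooled to about 55°C. Spot dilutions of your untransformed parent and a known resistant strain. Also spread a transformation's worth of parent cells on a 100 µg/mL plate, which is the best test for background. Include an older, trusted batch if you have one.

After two to three days at 30°C, go ahead if the resistant strain grows well and the parent does not grow at 100 µg/mL. The lower doses show how much margin you have. If the parent breaks through, repeat with a fresh stock solution, and if it does so again, contact us about a replacement with your order number, lot number and plate photographs.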